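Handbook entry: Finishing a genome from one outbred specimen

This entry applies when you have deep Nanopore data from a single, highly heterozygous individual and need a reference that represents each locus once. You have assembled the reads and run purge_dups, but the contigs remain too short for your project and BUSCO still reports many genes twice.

The usual response is to purge again and join the surviving contigs. However, divergent haplotypes fork the assembly graph, and purging cannot mend the resulting breaks. Instead, use the redundant allelic contigs, called haplotigs, to decide which reads to withhold from a fresh assembly.

1. Confirm that half your coverage would still assemble, since filtered regions lose about half their reads. Stop if you need both haplotypes, because the product is a mosaic.
2. Record size, contig N50, and complete and duplicated BUSCO percentages as your baseline.
3. Flag haplotigs with purge_dups to mark the unwanted alleles.
4. Align the current reads to the entire assembly with LAST, then run last-split to place each segment uniquely. Leave the haplotigs in, or their reads will land on the retained alleles.
5. Drop reads assigned to haplotigs. Retain everything else, including unaligned reads, which may hold missing sequence. Dropping split reads whose aligned bases lie mostly in haplotigs is sensible but untested.
6. Assemble the retained reads from scratch with Flye. This step matters most, because a graph with fewer forks can yield longer contigs.
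7. Repeat steps 2–6, saving each assembly, until no haplotigs are found. Reset the purging cutoffs from each new coverage histogram, as half depth alone no longer signals redundancy.
8. Select the best compromise between contiguity and low duplication, even if it is an early round. Reject appreciable losses of completeness, judged against the draft and close relatives with identical BUSCO settings.
9. Map the unfiltered reads to check for leftover alleles. Expect full depth outside hemizygous or extremely divergent regions. Then polish.

Support for this procedure is thin and comes from small tunicate genomes. It has not been benchmarked against purging plus long-read scaffolding, so always measure your improvement over the once-purged draft.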